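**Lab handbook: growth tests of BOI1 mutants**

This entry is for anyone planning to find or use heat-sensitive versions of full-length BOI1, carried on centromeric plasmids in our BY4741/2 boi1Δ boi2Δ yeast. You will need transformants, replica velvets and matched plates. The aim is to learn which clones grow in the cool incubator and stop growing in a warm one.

Full-length BOI1 on a plasmid is the case in which some mutants fail at 35°C but grow quite well at 37°C.

1. Shuffle out the wild-type copy at 26°C, so that conditional mutants survive.
2. Replica plate at 26°C and a measured 35°C, because the customary 37°C plate makes those mutants look healthy.
3. After two days, keep clones that grow at 26°C and fail at 35°C. Growth at 37°C does not disqualify them.
4. Run later assays at 35°C too, since that is where you saw them fail.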